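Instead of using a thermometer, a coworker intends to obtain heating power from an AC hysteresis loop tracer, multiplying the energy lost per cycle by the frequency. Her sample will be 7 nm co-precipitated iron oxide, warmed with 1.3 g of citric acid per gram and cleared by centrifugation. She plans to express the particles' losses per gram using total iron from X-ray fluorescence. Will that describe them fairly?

Switching instruments leaves the mass problem intact. Fluorescence counts all the iron, and this preparation frequently leaves around half outside magnetic particles, depressing her result.

She should also record a static curve on the cleared fluid at 250 K, up to 5.5 T. Subtracting water and extrapolating the high-field line to zero field gives m₀. Magnetic oxide concentration follows as c = m₀/(σ × aliquot volume), with core magnetization σ disclosed as an assumed 50 A·m²/kg. After checking 0.7c against total iron, she should divide loop-derived power by the product of c and the tracer's sample volume.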